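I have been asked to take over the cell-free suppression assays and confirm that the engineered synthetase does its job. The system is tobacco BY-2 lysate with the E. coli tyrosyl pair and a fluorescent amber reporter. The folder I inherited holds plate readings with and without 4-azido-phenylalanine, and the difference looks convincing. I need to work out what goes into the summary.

What would I see if our enzyme were dead? I might see exactly this, because the lysate's own synthetases seem able to put the azide on that suppressor tRNA. The mechanism isn't firmly established, but I can measure the signal myself. I'll run the full mix beside one missing just our synthetase, subtract a template-free blank, and divide their difference by the blank-corrected signal from an amber-free reporter. Only a repeatable increase lets me write that the enzyme works. If they tie, I'll write that its activity is unproven, since the host could be hiding it.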